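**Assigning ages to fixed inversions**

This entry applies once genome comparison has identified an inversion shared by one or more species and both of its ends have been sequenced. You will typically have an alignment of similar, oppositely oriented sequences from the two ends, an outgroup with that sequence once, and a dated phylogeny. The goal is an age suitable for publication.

A date taken straight from copy divergence can be far too old, because the inversion may have separated existing tandem duplicates, even if the outgroup has one copy.

1. Bracket the inversion between its carriers' common ancestor and their split from the nearest noncarriers, since this avoids relying on the copies.
2. Look for shared intergenic DNA and truncated genes, which suggest duplication during inversion.
3. Divide corrected divergence by twice the per-lineage neutral rate. This dates the duplication, so adopt it only if bracket and structure agree. Otherwise it is an approximate maximum, barring later gene conversion.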